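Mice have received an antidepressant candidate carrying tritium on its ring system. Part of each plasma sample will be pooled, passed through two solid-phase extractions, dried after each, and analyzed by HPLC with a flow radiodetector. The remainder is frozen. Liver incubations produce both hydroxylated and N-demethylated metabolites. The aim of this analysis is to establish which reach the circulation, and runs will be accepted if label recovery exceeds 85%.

Before declaring either metabolite absent, we will thaw untouched aliquots across the sampling period, precipitate once in the cold without drying, and promptly compare them with the full extracts by high-resolution LC-MS, using metabolite-to-parent ratios. Whatever the detector, prolonged preparation can convert a hydroxylated metabolite into the expected N-desmethyl product while still meeting the recovery criterion. Evidence is too sparse to predict this for our compound. A confirmed metabolite found only in the fresh preparation will be recorded as circulating but unquantified, with its product's peak flagged as possibly containing both.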